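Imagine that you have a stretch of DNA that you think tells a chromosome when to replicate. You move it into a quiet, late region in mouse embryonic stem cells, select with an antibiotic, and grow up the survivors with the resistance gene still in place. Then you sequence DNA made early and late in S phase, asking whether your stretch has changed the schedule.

Remember that you inserted two things, and the marker can change the schedule too. You might assume that mouse cells call for mouse PGK, yet that promoter can make late DNA replicate earlier. Choose human PGK, which rarely does, and check the sequence. Give it a short transcript with a polyA signal, because even human PGK can advance replication when it runs through a long gene. The head-to-head evidence is narrow, so always put the marker alone at the same position and check that timing stays put.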